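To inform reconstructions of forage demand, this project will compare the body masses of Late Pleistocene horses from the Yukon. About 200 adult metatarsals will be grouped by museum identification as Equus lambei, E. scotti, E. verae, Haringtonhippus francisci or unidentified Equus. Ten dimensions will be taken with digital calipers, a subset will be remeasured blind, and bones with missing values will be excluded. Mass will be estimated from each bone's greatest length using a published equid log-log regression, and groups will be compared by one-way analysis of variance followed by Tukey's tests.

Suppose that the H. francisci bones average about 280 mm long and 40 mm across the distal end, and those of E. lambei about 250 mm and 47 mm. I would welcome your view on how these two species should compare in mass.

Let's follow body mass from the living horse to our final number. Weight passes down the leg and is reflected mainly in the thickness of the bone and the size of its joints. Metatarsal length also reflects limb proportions, which vary with lineage and way of life. Our calipers capture both kinds of information, but when we feed only greatest length into the regression, we leave the load-bearing information behind.

That would matter little if both species had the same build, so we should check. Distal width divided by length is about 0.14 in H. francisci and 0.19 in E. lambei. H. francisci is a stilt-legged horse, with bones 12% longer but 15% narrower, and a single length equation will turn that slenderness into extra weight.

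How large is the effect? If we take mass as roughly proportional to the cube of a linear dimension, length makes H. francisci about 1.4 times as heavy as E. lambei. If we use width, with an exponent between two and three, it comes out at roughly 0.6 to 0.7 times as heavy. The published coefficients will alter those figures, but any positive slope on length puts H. francisci on top. Our choice of dimension therefore reverses the ranking. Remeasurement will only confirm the lengths, and Tukey's test could make the wrong difference look highly significant before we pass it on to forage demand.

We should expect E. lambei to be the heavier animal, with H. francisci roughly 30 to 40% lighter, even though the planned calculation will say the opposite. We should estimate mass from distal articular width and depth or midshaft dimensions, using whichever of our ten measurements match well-calibrated equid equations, and carry their prediction error into the forage estimates. Length is best kept for describing limb proportions.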